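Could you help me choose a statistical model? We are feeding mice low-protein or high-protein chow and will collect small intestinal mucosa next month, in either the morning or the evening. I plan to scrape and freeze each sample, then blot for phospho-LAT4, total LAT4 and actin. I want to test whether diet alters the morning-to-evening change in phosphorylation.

Calculate (phospho-LAT4/actin)/(total LAT4/actin) for each mouse, take its logarithm, and fit diet, time and their interaction. The interaction answers your question. First, though, change your harvest. Scraping probably exposes broken cells to gut proteases, and it can leave you without measurable LAT4 bands, which no model can repair.

Isolate villi instead, at 0–4°C in calcium- and magnesium-free PBS, with protease and phosphatase inhibitors from collection through lysis.

1. Open the gut, wipe off the mucus gently, and cut 1–2 cm pieces.
2. Give them three vigorous 10-second washes of 20 mL each.
3. Rotate them in PBS with 2 mM EDTA for 30 minutes, and discard that liquid.
4. Collect villi in fresh PBS after five gentle inversions, and again after 15 vigorous ones.
5. Pellet at about 400 × g for five minutes, rinse, and only then sonicate and prepare membranes.

Time-of-day differences survive this procedure, although any drift during it is unmeasured. Before next month, blot a practice sample and check for a strong full-length band without smaller fragments.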